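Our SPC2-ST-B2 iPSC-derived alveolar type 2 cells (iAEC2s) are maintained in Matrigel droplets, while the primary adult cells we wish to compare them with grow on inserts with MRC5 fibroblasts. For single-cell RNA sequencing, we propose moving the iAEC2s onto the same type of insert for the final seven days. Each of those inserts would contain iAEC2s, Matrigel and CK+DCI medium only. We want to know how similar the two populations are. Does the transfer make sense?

A measured expression profile combines the cell's origin with its responses to medium, physical format, neighboring cells and time in culture. Subtracting one profile from another gives, schematically:

Observed difference = origin term + medium term + format term + feeder term + duration term.

Matching a condition is useful if both populations keep their identity under it. It fails when the shared condition drives one population into another state. MRC5 fibroblasts do that to this line in CK+DCI, lowering SFTPC and generating a KRT17-high subset within a week. Copying the whole primary culture would therefore enlarge the feeder term instead of canceling it.

The proposed inserts, however, hold no fibroblasts. The insert format alone does not cause that loss of identity, and seven days on feeder-free inserts is a suitable way to grow these cells. The transfer removes a difference in format, and the ordinary reasoning for matching applies.

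The procedure follows from this.

First, call the capture date day 21. On day 0, seed 5,000 sorted primary cells with 50,000 MRC5 cells per insert in CK+DCI, and grow them without passaging.

Second, on day 14, dissociate the iAEC2 droplets. Resuspend the cells at 100 cells/µL in 1:1 Matrigel and medium, and dispense 100 µL per 24-well insert, giving 10,000 cells. Feed them CK+DCI. The later start allows for their faster growth.

Third, on day 21, sort live cells from both arms, using EPCAM to separate primary epithelium from its feeders. Do not gate on the SFTPC reporter, since that would bias the sampled profile.

Fourth, include uncultured cells from the same donors to show what culture has done to the primary reference.

Finally, interpret the subtraction with the feeder and duration terms still in it, so that origin is not credited with every difference. Move the iAEC2s onto the inserts as proposed.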